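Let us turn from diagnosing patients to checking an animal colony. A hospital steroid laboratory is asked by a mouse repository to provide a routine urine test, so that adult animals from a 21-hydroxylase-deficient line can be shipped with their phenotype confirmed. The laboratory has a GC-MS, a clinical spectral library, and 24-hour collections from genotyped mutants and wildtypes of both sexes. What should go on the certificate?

The compound to report is tetrahydroprogesterone bearing three further hydroxyls, provisionally placed at 6, 11 and 16. It rises in mutants of either sex.

Clinical experience won't lead you there. With no adrenal CYP17A1, the adult mouse accumulates progesterone, so you might try pregnanediol. But mice hydroxylate steroids heavily, and a method confined to such simple metabolites can overlook the informative peak. Nor can you certify males by low tetrahydrocorticosterone, since it is undetectable even in normal males. It offers support only in females.

So acquire full scans, compare genotypes within each sex, and keep the peaks your library cannot name. The calculated methyloxime-trimethylsilyl mass is 683, with fragments expected at 652 and 562. Tetrahydrocortisol shares those numbers, so examine the entire spectrum and retention index before choosing ions.

Derive a cutoff for each sex, then test it on fresh genotyped animals and against plasma progesterone. Without a standard, the certificate should say tentative and semiquantitative. The evidence covers one line at one age, so repeat the scans for each new stock.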